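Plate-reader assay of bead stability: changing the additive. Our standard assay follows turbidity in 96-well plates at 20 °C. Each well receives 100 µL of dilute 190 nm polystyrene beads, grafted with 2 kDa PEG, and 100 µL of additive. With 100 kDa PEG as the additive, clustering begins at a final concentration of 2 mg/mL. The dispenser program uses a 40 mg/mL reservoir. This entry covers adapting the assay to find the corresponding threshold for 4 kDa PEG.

The new chains are only twice the length of those grafted to the beads. Such small coils may enter the grafted layer, whose soft repulsion can also hide their short-ranged attraction. That explanation is untested, but the practical consequence is a far higher dose than hard-sphere or overlap scaling predicts. The existing reservoir delivers at most 20 mg/mL and would probably give a wholly negative plate.

1. Multiply the 100 kDa threshold by 40–50, giving 80–100 mg/mL. This is already a mass ratio, so do not correct it again for molecular weight.
2. Fill the reservoir with 300 mg/mL of 4 kDa PEG in assay buffer. The beads halve its concentration, so 200 mg/mL would leave no room above the estimate. Dispense slowly, since the stock is viscous.
3. Prepare additives at 0, 80, 120, 160, 200, 250 and 300 mg/mL. These give 0, 40, 60, 80, 100, 125 and 150 mg/mL in the wells, bracketing the expected onset.
4. Use the usual bead concentration throughout, because it also affects onset. Keep the reader near 20 °C, because warming can change how PEG interacts with the beads.
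5. Start reading promptly and inspect the well bottoms. Short chains tend to cause rapid separation and settling, whereas long-chain clusters develop over days and may stay suspended. Sediment in a vertical light path can make turbidity alone misleading.
6. Run a finer series around the lowest positive well. If there is none, extend upward with a stronger stock, since the threshold may simply be higher.
7. Dilute a positive well below onset and mix. Depletion flocs should redisperse, so persistent clumps suggest another cause.

The multiplier has limited support from a single particle type and serves only to place the range. Establish it afresh for bare beads, other coatings or adsorbing polymers.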